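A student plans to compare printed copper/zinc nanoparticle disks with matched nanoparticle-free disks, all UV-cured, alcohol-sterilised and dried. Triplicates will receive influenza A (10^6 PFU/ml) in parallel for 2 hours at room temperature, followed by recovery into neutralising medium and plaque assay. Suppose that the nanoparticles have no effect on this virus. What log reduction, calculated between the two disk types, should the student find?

The final number is log10 of the titre recovered from the nanoparticle-free disks divided by the titre recovered from the nanoparticle disks. A loss of virus therefore matters only if it differs between the two.

Both disk types receive the same inoculum. During the 2 hours, some virus will lose infectivity through standing at room temperature or drying, and this could seem to inflate the apparent inactivation. It would do so if the reference were the starting stock, but the control disks wait just as long. If, for illustration, only a tenth survived on each, both titres would fall by one log and their ratio would remain one. Decay would spoil the comparison only by bringing the controls near the detection limit, which is unlikely from 10^6 PFU/ml. Residues from curing or sterilisation are likewise shared, and drying removes the alcohol.

At recovery, some virus stays on the disk or in liquid left behind. Nanoparticles could alter roughness or wetting, but mimicking even a one-log reduction would require tenfold poorer recovery. With the same base material and washing procedure, a small difference is much more likely.

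The recovered liquid then carries the virus, along with any leached copper or zinc, onto the cells. These ions could harm the monolayer or suppress plaques, and they would come from only one disk type. However, they pass through neutralising medium and the serial dilutions needed to obtain countable plaques, so little should reach the wells that are scored. Each remaining infectious unit should have the same chance of forming a plaque.

The student should find a log reduction of about zero, with scatter of roughly 0.2 to 0.3 log in either direction. Both sets may yield noticeably less virus than was applied, but that shared loss cancels in the calculation.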